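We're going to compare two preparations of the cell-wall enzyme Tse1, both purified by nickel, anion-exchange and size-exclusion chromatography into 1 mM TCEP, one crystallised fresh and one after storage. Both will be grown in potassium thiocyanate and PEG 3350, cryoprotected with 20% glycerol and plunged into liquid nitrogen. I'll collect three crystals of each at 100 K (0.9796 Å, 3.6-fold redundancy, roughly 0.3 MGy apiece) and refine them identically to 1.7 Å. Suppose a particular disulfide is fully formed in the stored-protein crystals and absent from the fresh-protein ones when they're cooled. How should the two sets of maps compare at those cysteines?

I'd expect a clear difference. The stored-protein maps should show continuous density joining the two sulfurs, about 2.05 Å apart. The fresh-protein maps should show two separate sulfur peaks, typically 3.3 Å or more apart, probably with one side chain in another rotamer. At 1.7 Å those states are easy to distinguish.

The thing that could undo this is the beam. Disulfides are among the first groups damaged by X-rays, even at 100 K, so could data collection open the bond and make the stored protein look fresh? That would require most of the bonds to break early in the exposure. Your dose is about 0.3 MGy per crystal, roughly a hundredth of the usual 20 to 30 MGy limit for cryocooled crystals. Specific damage starts well below that limit, and some disulfide radicals will form, but extensive rupture generally takes several MGy or more. The maps also average over the whole exposure, including its nearly undamaged start. At most I'd expect slightly raised sulfur B factors or a little negative difference density on an especially sensitive bond. The beam won't create a disulfide in the fresh crystals, either.

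The TCEP doesn't alter this, since you've specified the state at cooling, and it can't diffuse and react in a vitrified crystal.

The expected contrast therefore holds. All three stored-protein crystals should show an intact bridge at or near full occupancy, and all three fresh ones should show separate thiols. Omit maps calculated without the two sulfurs will display this independently of any bond restraint. If the crystals are isomorphous, a stored-minus-fresh difference map should also show positive density at the bonded position of any sulfur that moves, and negative density at its free position.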